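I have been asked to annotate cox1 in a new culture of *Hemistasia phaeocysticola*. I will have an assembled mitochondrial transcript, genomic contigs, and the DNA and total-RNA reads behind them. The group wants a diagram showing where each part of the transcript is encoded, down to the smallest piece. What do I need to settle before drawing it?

The large modules should be easy to place. My real decision is what to do with short leftovers. In this species' cox1, some of them fit the DNA just beyond a neighbouring module once A-to-I and C-to-U changes are allowed. They are most likely edited module ends, and a default alignment would tempt me to draw them as extra boxes.

For each leftover, I will orient both neighbours like the transcript and carry their alignments on into the flanks. DNA A with cDNA G counts as a match, as does DNA C with cDNA T. I must also leave room for up to about 50 Ts from uridines appended to the upstream piece. Many shuffled versions of each flank get identical scoring, and only a clear win for the real one justifies extension. Before calling any site edited, I will rule out variants in the DNA reads.

Alignment cannot place just a handful of bases. For those, I will seek precursors with the edited stretch between the module body and its untrimmed flank, though finding none decides nothing. I will draw supported extensions, shade the rest as unassigned, and search all the DNA for them under the same rules.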